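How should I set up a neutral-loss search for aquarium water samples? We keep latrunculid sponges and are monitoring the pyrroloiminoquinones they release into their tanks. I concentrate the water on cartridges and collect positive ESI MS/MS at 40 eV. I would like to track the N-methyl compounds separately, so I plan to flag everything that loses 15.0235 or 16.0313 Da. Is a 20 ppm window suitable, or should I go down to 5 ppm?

Neither window will make that search specific. Pyrroloiminoquinones without a methyl group, including makaluvamine I, can give exactly those losses, apparently because the ring system rearranges. Your false hits would have the correct mass.

Build the search around pairs of related compounds. First measure your mass error with knowns. Next sort features into likely classes: HCN and CH₃NO losses for unbranched makaluvamines, CO losses for damirones among the small compounds, m/z 249–251 for discorhabdins, and about 211.04 for tsitsikammamines.

The key requirement is a gain of 14.0157 Da over the unmethylated parent in both the precursor and its core-containing fragments. In tsitsikammamines, for instance, the fragment near 145.03 moves to about 159.05. Consider methyl on oxygen or sulfur, and leftover side-chain carbon, before accepting a hit.

Track those hits, plus matches to N-methyl reference spectra, as putative N-methyl compounds. Anything with only a methyl loss remains unassigned. That may include your discorhabdins, which have no established N-methyl marker. These criteria rest largely on putative annotations, so test methylated and methyl-free standards before automating them.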